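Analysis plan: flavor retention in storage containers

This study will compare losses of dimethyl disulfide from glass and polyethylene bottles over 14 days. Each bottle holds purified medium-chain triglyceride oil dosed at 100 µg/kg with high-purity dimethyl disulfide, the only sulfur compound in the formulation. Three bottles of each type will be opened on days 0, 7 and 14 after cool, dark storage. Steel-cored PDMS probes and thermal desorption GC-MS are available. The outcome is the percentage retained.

Most analysts would begin with ordinary headspace extraction on the PDMS probe, and this study will do so. That choice is doubtful when methanethiol is present, since steel-cored devices can fail to recover it and may add to polysulfide signals. A thin film with a glass-jacketed stir bar is then preferable. Here, the oil contains one stable disulfide and no thiol, so the simpler and often more repeatable probe is appropriate.

Probes will be conditioned according to the supplier's instructions and checked against undosed oil. A 3 g portion from each bottle will be sealed with internal standard in a 20 mL vial. The probe will remain at a constant headspace position for 120 minutes at 40 °C. Run order will be randomized within each day.

Splitless desorption will use a flow of 50 mL/min. The tube will stay at 30 °C for 1.5 minutes, rise at 100 °C/min, and finish with five minutes at 240 °C. Vapors will be collected on Tenax TA at −10 °C and passed splitless to a 60 m wax column during five minutes at 240 °C.

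Fresh standards in the same oil will be run on each sampling day. Limits of detection and quantitation will be three and ten times the standard deviation of the lowest standard's response, divided by the calibration slope. Sampler performance is not uniform across laboratories, and oil holds volatiles back, so the analyst will confirm sensitivity and precision with triplicate 10 µg/kg spikes before storage begins.

Retention will be calculated as 100 times each bottle's concentration divided by the day 0 mean for its container type. Concentrations will be modeled against container, day and their interaction, with the bottle as the experimental unit. A steeper decline in one container will be read as poorer retention and reported with its 95% confidence interval.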